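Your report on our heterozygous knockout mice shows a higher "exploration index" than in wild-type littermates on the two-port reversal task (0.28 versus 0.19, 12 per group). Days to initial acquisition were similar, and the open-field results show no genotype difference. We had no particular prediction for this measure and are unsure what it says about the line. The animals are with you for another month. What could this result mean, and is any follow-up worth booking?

The knockouts probably choose the currently poorer port more often, which could reflect noisier choices, slower updating after reversals, a stronger habit for the previously good port or genuine sampling. With 12 per group and no prediction, chance is also plausible. Normal acquisition and open-field results argue against gross learning or locomotor problems.

One follow-up is worthwhile, after checking the existing data:

1. Plot individual mice with a confidence interval for the difference, checking for outliers and litter, sex or box effects.
2. Align errors to reversals. Noise or sampling should also raise errors on the plateau before the first reversal. An excess confined to the old port afterwards suggests habit or slow updating, even late in a block, since habit can outlast relearning by dozens of trials.
3. Compare omissions, latencies and side bias to assess engagement.

If the difference survives, book two weeks comparing deterministic and 80:20 rewards, with the analysis fixed beforehand. Extra errors on well-learned deterministic blocks would favour lapses, unless they are mainly runs on the old favourite. Confirm in a fresh cohort before claiming a phenotype.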